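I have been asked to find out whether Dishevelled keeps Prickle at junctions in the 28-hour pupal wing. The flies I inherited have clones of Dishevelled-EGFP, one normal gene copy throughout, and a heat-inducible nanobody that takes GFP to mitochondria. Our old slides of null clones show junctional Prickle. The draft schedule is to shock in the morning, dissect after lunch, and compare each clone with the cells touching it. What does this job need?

Above all, it needs a different schedule. I will fix as the shock ends, then hourly, because Prickle can leave membranes and return within an hour. The null slides cannot predict this, perhaps because that tissue had time to adapt. Nor can I count on the normal copy, since suddenly pulling away tagged molecules can disrupt complexes despite it. Even the touching cells may respond, especially distally. I will measure cytoplasmic Prickle cell by cell outward on both sides, and take my reference where the signal settles to baseline.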